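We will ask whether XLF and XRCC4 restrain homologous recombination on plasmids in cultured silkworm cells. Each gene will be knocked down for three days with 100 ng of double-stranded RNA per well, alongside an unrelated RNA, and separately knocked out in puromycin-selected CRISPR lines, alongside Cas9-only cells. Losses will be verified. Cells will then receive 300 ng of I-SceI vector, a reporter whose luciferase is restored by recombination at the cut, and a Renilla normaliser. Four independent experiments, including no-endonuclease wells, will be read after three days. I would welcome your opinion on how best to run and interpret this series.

The reporter needs a cut before it can recombine efficiently, so its signal depends on I-SceI supply as well as repair. Could the depleted cells simply make more enzyme? That would require a selective effect on the I-SceI vector, since general differences in uptake and expression also affect the co-transfected Renilla and largely divide out. XLF and XRCC4 are end-joining factors with no obvious route to such an effect, and it would have to recur in both transient knockdowns and selected knockouts. I would not add an experiment for it.

Run the series as planned, using one transfection master mix per experiment. Calculate reporter-to-Renilla ratios, confirm that I-SceI raises them well above the no-endonuclease wells, and compare knockdowns with unrelated RNA and knockouts with Cas9-only cells. Analyse log ratios with the four experiments as the replicates.

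A reproducible, cut-dependent increase with both approaches would support the conclusion that XLF and XRCC4 restrain plasmid recombination, most plausibly by competing for broken ends. A smaller rise after knockdown would fit residual protein.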